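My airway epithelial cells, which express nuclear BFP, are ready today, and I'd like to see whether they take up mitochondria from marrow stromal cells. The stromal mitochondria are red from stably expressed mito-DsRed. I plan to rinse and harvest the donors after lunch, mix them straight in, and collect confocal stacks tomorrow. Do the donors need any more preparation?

No, you can mix them today. Donors need a day in dye-free medium when they have been stained with MitoTracker, because escaping dye can color the recipients' mitochondria and imitate transfer. Your label is mito-DsRed, a protein imported into the organelle, and it does not diffuse out across membranes that way. Waiting would gain you nothing. Harvest, count and combine the cells as planned, starting at 1:1. Set your threshold on epithelial cells grown alone, then use the stacks to confirm that red mitochondria lie inside the recipients.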